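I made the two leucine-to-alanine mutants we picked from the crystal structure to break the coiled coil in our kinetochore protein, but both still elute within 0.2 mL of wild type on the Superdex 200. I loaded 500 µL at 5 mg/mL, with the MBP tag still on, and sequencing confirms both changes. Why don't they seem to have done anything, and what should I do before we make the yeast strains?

Most likely the mutants still associate at this concentration. Alanine is fairly well tolerated in a coiled-coil core, and your load is roughly 100 µM for a 50 kDa fusion, enough to hide a large loss of affinity. Alternatively, they have dissociated, but a floppy monomer carrying MBP elutes near the dimer. Less likely, another region holds the protein together. Also check that the peak is clear of the void, since MBP can keep aggregates soluble.

The best test is SEC-MALS on all three proteins at 5, 0.5 and, if signal allows, 0.1 mg/mL. A mass that falls on dilution means a weakened interface, while monomer throughout means the mutations worked. Without MALS, run the same dilutions at 220 nm and look for a mutant peak moving later than wild type. Mass photometry also suits these fusions and works at nanomolar concentrations. For CD melts, remove the MBP first, as it would dominate the signal.

If they remain associated, combine the mutations or change two to four central a/d positions to glutamate or aspartate. If even that fails, use truncations to look for a second interface, and check whether you targeted a crystal contact.

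Hold the strains until one mutant is demonstrably monomeric, then blot for its level in yeast so that degradation isn't mistaken for a dimerisation phenotype.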